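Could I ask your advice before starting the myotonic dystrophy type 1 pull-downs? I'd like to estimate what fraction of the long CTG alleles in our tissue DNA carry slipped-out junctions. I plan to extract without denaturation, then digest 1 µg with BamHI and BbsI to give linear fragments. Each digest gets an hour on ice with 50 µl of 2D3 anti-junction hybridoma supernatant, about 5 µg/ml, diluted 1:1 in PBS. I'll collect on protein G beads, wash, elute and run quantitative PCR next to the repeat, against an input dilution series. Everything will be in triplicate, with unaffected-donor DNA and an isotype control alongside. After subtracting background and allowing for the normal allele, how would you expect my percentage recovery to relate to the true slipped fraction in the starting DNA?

The 2D3 antibody was raised against cruciform DNA, so the first question is whether your targets survive a preparation that ordinary cruciforms would not. Those generally depend on supercoiling and are reabsorbed once the DNA is cut. Slipped CTG/CAG structures are different: their hairpins are kinetically trapped and can persist in linear DNA, because removing them requires extensive unpairing and realignment. Some small or closely spaced slip-outs may resolve during extraction and digestion, but wholesale loss is unlikely.

The reverse worry is that antibody binding could pull normally paired repeats into slipped forms. For that to matter, duplexes would have to open and realign at an appreciable rate during the incubation. Your fragments are relaxed, never denatured, and held on ice in near-physiological salt, where that barrier is very high. Roughly 17 nM antibody can capture existing junctions, but is unlikely to create a meaningful number in an hour.

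The larger issue is that percentage input equals the slipped fraction only if every slipped molecule is bound, retained and eluted. Your antibody greatly outnumbers the roughly 150,000 expanded alleles, but occupancy depends on concentration relative to affinity, and complexes can dissociate during washing. Molecules with several accessible junctions will probably be recovered better than those with one small slip-out. Losses of severalfold are plausible. The input series calibrates the PCR, while the isotype and donor controls estimate background, so none of them measures this efficiency.

I would expect your corrected recovery to underestimate the true slipped fraction, and would report it as an approximate lower bound. To estimate the shortfall, spike a known amount of preformed slipped DNA with a distinguishable flank into the sample before digestion, alongside a fully paired repeat of similar length. Dividing by the slipped spike's recovery gives a rough correction, to the extent that its junctions resemble those in tissue.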